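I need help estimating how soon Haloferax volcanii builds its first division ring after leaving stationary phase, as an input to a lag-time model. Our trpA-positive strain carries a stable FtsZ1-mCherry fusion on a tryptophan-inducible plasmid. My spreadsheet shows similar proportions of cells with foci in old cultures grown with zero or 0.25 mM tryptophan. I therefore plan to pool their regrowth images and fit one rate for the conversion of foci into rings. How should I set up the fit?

Keep the cultures separate, because their foci probably represent different things. Without inducer, stationary leakage yields multiple faint spots that clear within roughly 12 hours of growth. Even mild continuous induction yields solitary foci, around tenfold brighter, that can survive beyond 18 hours and are probably aggregates. A pooled fit would mistake their persistence for slow ring assembly.

1. Return to the raw images, provided they share unsaturated settings, and measure spot count, area and background-subtracted intensity per cell.
2. Score faint spots, bright solitary foci and midcell rings separately at 0, 6, 12 and 18 hours.
3. Fit ring appearance using the tryptophan-free preculture. Sample more closely over the first 6 hours, when rings should emerge, and rescale the display so that you do not miss faint ones.
4. If you need more signal, add tryptophan only at dilution, titrating from 0 to 0.25 mM. Back off if lasting bright foci develop.

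The evidence for these timings is narrow, and aggregation has not been confirmed biochemically. Give your model values measured in your own replicate cultures.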